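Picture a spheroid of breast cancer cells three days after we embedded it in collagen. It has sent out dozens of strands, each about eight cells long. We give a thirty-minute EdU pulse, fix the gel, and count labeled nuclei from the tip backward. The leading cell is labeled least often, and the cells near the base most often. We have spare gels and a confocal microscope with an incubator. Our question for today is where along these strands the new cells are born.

You probably want to answer "at the base." But EdU marks where DNA is copied, hours before division, and these cells trade places. They tend to replicate at the rear and move forward in G2, so the position with the least EdU can host the most divisions. Two-color FUCCI can hide this, because S and G2 share a color, as do G0 and G1.

So first, score each phase by rank from the tip. Use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

Second, and this matters most, calculate G2/S and M/Ki-67 at every rank. If cells stay put and phase lengths are uniform, both are flat. A rise toward the tip suggests drift, even if many leaders are quiescent. Keep the raw mitotic fractions, since they predict divisions per cell.

Third, vary the pulse from 15 to 120 minutes and fix immediately. Labeled G2 cells have just left S, and unlabeled ones are older. With drift, the youngest follow the S profile and the older ones sit ahead. Remember that late S cells can contaminate the youngest group.

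Fourth, film the strands. Count divisions per cell-hour at each position to exclude slow mitosis. Align about a hundred tracks backward from division and average signed velocity relative to the moving tip. Unsigned speed barely distinguishes the phases.

Finally, ask whether the drift is enough. For each phase fraction, write ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip. Take D and V from tracks, add negative velocity in G2, set transitions from phase durations, and let mitosis yield two cells. Fit cycle entry to the S profile, then compare predicted and observed mitoses.

Results differ between labs, and live confirmation is thin, so let your own movies decide.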